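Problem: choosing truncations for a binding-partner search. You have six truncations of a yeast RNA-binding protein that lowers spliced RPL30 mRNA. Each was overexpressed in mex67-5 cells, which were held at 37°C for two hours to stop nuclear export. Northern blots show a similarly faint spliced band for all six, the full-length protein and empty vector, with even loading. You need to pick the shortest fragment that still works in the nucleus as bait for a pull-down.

Likely cause: the nuclear exosome can destroy mRNA trapped by the block. With the vector lane already depleted, active and inactive fragments look alike, so this blot cannot select a bait.

Remedy: move all plasmids into mex67-5 rrp6Δ, which lacks a nuclear exosome nuclease. Carry wild type and both single mutants alongside. Grow selectively at 25°C to early log phase, save a baseline sample and shift half to 37°C. Sample empty vector at 15, 30, 60 and 120 minutes first. Use the earliest time when old cytoplasmic message has mostly decayed and enough spliced RNA remains to reveal a severalfold drop.

Normalise the spliced band to SCR1 and score each fragment as 1 − S(fragment)/S(vector), matching strain, temperature and time. Compare with baseline scores, because constitutive expression represses before the shift.

Support for this fix is limited, and results vary between labs. Before committing to a bait, verify that deleting RRP6 restores the vector band, that full-length protein lowers it again, and that in situ hybridisation shows nuclear retention.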